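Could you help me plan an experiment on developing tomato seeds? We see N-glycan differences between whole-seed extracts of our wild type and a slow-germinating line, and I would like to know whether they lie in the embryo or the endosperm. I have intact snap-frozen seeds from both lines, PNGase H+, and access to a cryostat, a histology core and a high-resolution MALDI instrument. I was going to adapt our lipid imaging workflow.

Start at the histology core, because your most important choice is to fix the seeds and embed them in paraffin. The frozen sections that suit lipids can leave you with no N-glycans at all. The likely explanations are that uncrosslinked glycoproteins rinse away or that the enzyme cannot reach their glycans. Your frozen seeds are usable if you fix them now.

1. Immerse them in 10% formalin for 24 hours, then rinse under cold running water for 30 minutes.
2. Give them an hour each in 70% and 80% ethanol.
3. Continue through 95% ethanol, absolute ethanol, xylene and 60°C paraffin, with a 60-minute and a 90-minute bath of each. Embed.
4. Place 7 µm sections of both lines on the same indium tin oxide slide.
5. Heat for an hour at 60°C, dewax in two three-minute xylene baths, and rehydrate through graded ethanol to water.
6. Steam for 30 minutes in citraconic buffer at about pH 3.
7. Transfer directly to a desiccator. Skip the usual water exchange, as your enzyme performs best around pH 2.6.
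8. Spray PNGase H+ at roughly 100 U/mL, using 15 passes at 25 µL/min. Incubate in a humid chamber at 37°C for two hours.
9. Spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% trifluoroacetic acid. Acquire in positive mode with 50 µm pixels, or 15 µm for cell types.
10. Match sodium adducts within 3 ppm, discarding sialylated matches, off-tissue signals and plain hexose oligomers.

The basis for this is narrow and comes from root nodules, and labs have had mixed success, so run a pilot seed. You want xylosylated and core-fucosylated glycans on the tissue and no signal in cracks. If it is nearly blank, examine fixation, retrieval and acidity first. Keep some seeds frozen for lipid work, because these solvents remove lipids.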